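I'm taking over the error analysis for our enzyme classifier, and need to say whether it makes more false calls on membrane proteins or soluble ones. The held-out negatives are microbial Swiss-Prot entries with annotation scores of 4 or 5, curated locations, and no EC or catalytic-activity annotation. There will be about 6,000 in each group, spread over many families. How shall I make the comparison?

Too few membrane proteins would be the obvious fear, but 6,000 is plenty. I'm less comfortable that entry to either group depends on something not having been noted. A rate measured against such labels reflects gaps in the bookkeeping as well as mistakes by the method, and two groups can differ in their gaps alone.

Hidden enzymes will tend to raise both my rates. I can't tell which group holds more, but if it's the membrane set, I could report a weakness with membrane proteins that doesn't exist.

Plenty of annotation, minus an EC number and a catalytic-activity line, doesn't add up to a nonenzyme. I should expect positive support for a noncatalytic role in only around 60%, and my own share may differ.

First I'll fetch current names, families, Gene Ontology terms and cautions for all 12,000, leaving the predictions closed. One set of rules will sort both groups into enzyme, likely enzyme, uncertain and supported nonenzyme, checking for noncatalytic subunits and pseudoenzymes before believing any name. Then I'll list size, mean probability and fraction flagged for every grade in each location. The comparison I report will be between membrane and soluble supported nonenzymes, repeated with the uncertain proteins included.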